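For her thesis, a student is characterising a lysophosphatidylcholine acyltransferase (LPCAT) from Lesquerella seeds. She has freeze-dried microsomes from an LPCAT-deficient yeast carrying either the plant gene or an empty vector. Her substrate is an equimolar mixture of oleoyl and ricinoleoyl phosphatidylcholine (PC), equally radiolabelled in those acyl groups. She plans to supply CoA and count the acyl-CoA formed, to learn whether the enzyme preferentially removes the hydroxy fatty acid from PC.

**1. Why would her planned measurement give the wrong preference?**

It records only the product that survives. Without albumin, yeast thioesterases break down ricinoleoyl-CoA about five times as fast as oleoyl-CoA. Adding albumin protects oleoyl-CoA but hardly helps ricinoleoyl-CoA, and an unlabelled acyl-CoA trap does not stop the loss. She should expect almost all transferred ricinoleate to appear as free acid in the chloroform phase. An enzyme that favours ricinoleate severalfold would thus seem to favour oleate.

**2. What procedure should she follow?**

She should first test each acyl-CoA for stability with empty-vector microsomes at her working albumin concentration. She then delivers 9 nmol labelled PC to microsomes containing about 40 µg protein. She adds 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2, and incubates for an hour at 30 °C.

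After extraction with acetic acid and chloroform/methanol, she keeps both phases and the denatured albumin, which holds most of the acyl-CoA. She separates the chloroform phase by thin-layer chromatography and counts each free acid. She washes the aqueous phase and protein three times with chloroform, then saponifies, acidifies, extracts, separates and counts those fatty acids. For each acyl group, she calculates:

Transfer = (acyl-CoA dpm + free acid dpm − control dpm) / specific radioactivity.

The control is the matching empty-vector total. The ratio of the two transfers gives the selectivity.

**3. How can she tell that the free acid arose through CoA?**

Phospholipases also liberate fatty acids, so she needs a reaction containing the CoA scavenger dithionitrobenzoic acid in excess over free thiols. Only traces of either product should form if CoA is required. Leaving out CoA is inadequate, since thioesterases regenerate it from the added oleoyl-CoA and about half the release remains. Even with these controls, the ricinoleoyl-CoA intermediate is inferred from CoA dependence and hydrolysis, and she should report it that way.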